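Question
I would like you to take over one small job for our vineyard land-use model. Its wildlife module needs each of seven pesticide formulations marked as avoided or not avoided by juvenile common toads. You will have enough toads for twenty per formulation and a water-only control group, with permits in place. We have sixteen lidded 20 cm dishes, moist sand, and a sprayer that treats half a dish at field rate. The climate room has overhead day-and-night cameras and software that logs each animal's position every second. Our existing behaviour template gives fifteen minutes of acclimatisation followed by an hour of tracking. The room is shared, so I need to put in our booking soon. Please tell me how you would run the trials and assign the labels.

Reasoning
Seven formulations and a control at twenty each make 160 toads, or ten runs of sixteen dishes. The template would fit that into two or three days, so I need to know whether an hour actually captures a choice.

A toad can cross 20 cm in seconds, but I know from their natural history that toads sit still for long spells, and that handling can provoke freezing or escape along walls. If a settled animal relocates once or twice an hour, my 3,600 positions contain perhaps two decisions. If it circles in agitation, it scores about half regardless of the spray. Discomfort through skin uptake could also take hours to develop. With nearly all-or-none scores, twenty animals give a standard error of about eleven percentage points, so even a true 30:70 preference would often be missed. That risks feeding false "not avoided" labels into the model.

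A full day and night should give many more relocations and cover whenever these juveniles are most active. Would that length spoil anything? Drying seems unlikely with moist sand under lids, and the cameras already handle darkness. Diffusion through wet sand should blur the boundary by only about a centimetre a day, leaving the halves distinct. I am fairly confident the longer trial wins.

Spraying does add moisture, which toads seek, so I will give the other half an equal volume of water. Longer exposure could also immobilise an animal on the treated side, so I will compare movement with controls and flag any label where impairment could conceal avoidance.

Each toad gets tested once, alone, with two dishes per group in every run and treated sides randomly oriented. Its score is the fraction of the whole recording spent on treated sand. I will mark a formulation "avoided" when that is below half and significantly below the controls' sham side, adjusting for seven comparisons. The rest get "not avoided", meaning no avoidance was detected.

The booking should cover ten 24-hour runs, about twelve days with changeovers.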